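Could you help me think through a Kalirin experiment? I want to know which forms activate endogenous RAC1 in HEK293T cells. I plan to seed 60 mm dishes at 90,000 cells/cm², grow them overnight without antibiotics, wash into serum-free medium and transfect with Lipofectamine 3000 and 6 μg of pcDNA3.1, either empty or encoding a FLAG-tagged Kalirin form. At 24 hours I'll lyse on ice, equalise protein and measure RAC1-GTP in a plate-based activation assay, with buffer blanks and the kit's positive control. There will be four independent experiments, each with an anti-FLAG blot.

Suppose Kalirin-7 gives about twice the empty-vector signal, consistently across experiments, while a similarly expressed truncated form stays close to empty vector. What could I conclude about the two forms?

I start with what the plate detects: RAC1-GTP captured by an effector domain and recognised by an antibody. If Kalirin did nothing, I would expect the empty-vector signal. Could the lipid or DNA raise that signal? Both can perturb cells, but the empty-vector dishes receive the same reagent, DNA mass and starvation. To mimic a doubling, that stress would have to be repeatedly specific to Kalirin-7 while sparing a similarly expressed truncation, which I find unlikely.

Could there simply be more RAC1? Equal protein loading doesn't strictly exclude that, but endogenous RAC1 would have to roughly double within a day. Kalirin-7 carries a RAC1 exchange domain, so increased GTP loading is much more plausible.

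I also wonder whether activity from the truncated form could be hidden. GTP hydrolysis after lysis and dilution by untransfected cells both shrink differences, but Kalirin-7 shows that activation survives this handling, and the FLAG blot argues against poor expression. A small effect could be missed, but hardly a comparable one.

I would conclude that Kalirin-7 activates endogenous RAC1 in these cells, giving about twice the control signal averaged over the dish, while the truncated form produces little or no activation at similar expression. The missing region is therefore needed for the full effect under these conditions. If it includes the exchange domain, that is the natural explanation. If that domain is retained, altered localisation, folding or regulation could be responsible, so I would not call the protein catalytically dead.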